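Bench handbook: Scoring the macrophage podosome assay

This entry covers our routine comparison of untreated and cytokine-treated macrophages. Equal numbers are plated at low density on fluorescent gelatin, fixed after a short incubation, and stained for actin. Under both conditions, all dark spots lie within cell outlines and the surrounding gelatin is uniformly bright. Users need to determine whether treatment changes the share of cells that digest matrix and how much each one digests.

Use standard under-cell scoring. A separate distant readout is needed when spots appear on open gelatin, where secreted protease or migrating cells may have left them. In this assay the open gelatin is intact under both conditions, so the cell outlines capture all the visible digestion.

1. Code the image files before scoring, so that knowing the treatment cannot influence borderline calls.
2. Threshold the actin channel and fill holes. This keeps dimly stained parts of a cell within its outline.
3. Count the dark spots beneath each cell using fixed intensity and size limits. Check these against manual counts, because small spots are easily lost. Where spots merge, use degraded area for both conditions.
4. Report the percentage of cells with at least one spot, which shows how many cells are active.
5. Divide total spots by the number of degrading cells, which shows how much an active cell does.
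6. Compare conditions across at least three independent experiments, because cells sharing a coverslip are not independent replicates.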